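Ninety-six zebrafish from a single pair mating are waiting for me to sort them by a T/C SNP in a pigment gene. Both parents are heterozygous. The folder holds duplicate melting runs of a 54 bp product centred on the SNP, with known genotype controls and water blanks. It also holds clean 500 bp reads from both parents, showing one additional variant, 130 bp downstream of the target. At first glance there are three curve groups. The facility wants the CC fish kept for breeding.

The extra variant makes me pause, so I'll work out where it falls. A neighbour can bias amplification when it lies under a primer on just one of a fish's chromosomes. Even at the 5' end, it can weaken annealing enough to leave that allele behind. The heterozygote then loses part of its shoulder and drifts toward the other allele's homozygote, which could put a TC fish in my CC tank.

My product extends only about 27 bp to either side of the target, primers included. A variant 130 bp away is roughly 100 bp clear of the nearer primer. The parental reads cover all four chromosomes that these fish could have inherited, and show no differences within either binding site. The cause of that bias is absent, so I can score this family normally.

1. I'll confirm that the blanks are clean and set aside failed or very late amplifications, as I would for any plate.
2. I'll choose stable regions before and after the melting transition and normalise all the curves with the same settings.
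3. I'll compare normalised and derivative plots with the controls. The single peak at the higher temperature should be CC, the lower single peak TT, and the curve with an early shoulder TC.
4. I'll accept calls where the duplicates agree and rerun any that fail or disagree.
5. I'll compare the totals with 1:2:1 as a rough check. That predicts about 24 CC fish, with some sampling scatter, provided the genotypes survive equally well.
6. I'll match the well positions to the fish and give the facility its CC list.

There is no reason to order new primers or more sequencing for this cross. If someone later uses the assay on unrelated stock, those primer sites will need their own check.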